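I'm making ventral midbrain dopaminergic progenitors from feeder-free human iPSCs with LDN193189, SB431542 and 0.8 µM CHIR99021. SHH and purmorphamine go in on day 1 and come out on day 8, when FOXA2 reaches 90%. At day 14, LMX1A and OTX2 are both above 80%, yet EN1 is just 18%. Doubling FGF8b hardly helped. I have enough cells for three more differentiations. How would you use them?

Continue 2 µM purmorphamine until harvest in half the wells of each differentiation, and stop it on day 8 in the rest. Hedgehog stimulation can still increase EN1 well after FOXA2 is widespread, so that 90% cannot tell you when to withdraw it.

Match SHH, CHIR and FGF8b between arms, and fix both on day 14. Score the fraction of all nuclei co-stained for EN1 and LMX1A, since FOXA2, LMX1A or OTX2 alone may show no difference. Support for this effect is narrow, so switch if your gain repeats with FOXA2 and OTX2 intact.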